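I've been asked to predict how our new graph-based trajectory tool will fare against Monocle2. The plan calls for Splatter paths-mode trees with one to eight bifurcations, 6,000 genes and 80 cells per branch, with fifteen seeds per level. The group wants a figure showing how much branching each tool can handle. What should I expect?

I'd be treating the instructions given to a simulator as a description of what came out. When nothing enforces that match, more elaborate requests offer more chances to break it, and the analysis takes the blame.

Splatter doesn't keep later branches clear of earlier ones, so either tool could join segments that the labels call distant. I expect Monocle2's ordering to worsen, though the evidence is thin, and I can't predict ours. The figure could understate either tool's branching limit.

Short-circuits rise with bifurcation count and cost methods unequally, so I need to measure them first. I'll try the fraction of nearest-neighbour edges between branches with no branchpoint in common, before and after embedding, backed by plots coloured by true branch. Only well-separated levels will enter the main figure. I'll then repeat the checks and comparison in PROSSTT before claiming a limit for either tool.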